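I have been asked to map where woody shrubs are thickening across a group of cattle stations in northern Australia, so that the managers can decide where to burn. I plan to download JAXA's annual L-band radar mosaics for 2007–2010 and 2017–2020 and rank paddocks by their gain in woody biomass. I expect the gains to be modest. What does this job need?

I should cross-calibrate the sensors, then build early and late composites that downweight anomalous years. In southern African woodland, these mosaics can show path stripes and sensor offsets of about 1 dB, roughly 25% in power. Experience there is that moisture does not fully explain the sensor gap. That is reason to check here, since a false gain could decide my ranking.

I will estimate the offset over stable tree cover, avoiding wetlands and steep slopes. Thickening paddocks must stay out, or I will subtract the growth I want.

Next I will map annual percentage change in linear power for all 16 early–late pairs. Within overlapping windows, I will group pixels by days between acquisitions and mask segments whose change repeatedly looks extreme. Each year's surviving pair count becomes its weight.

This screening is workable but has not been shown to beat plain averaging or moisture correction, so I will compare all three. I will rank paddocks with whichever best fades path edges, preserves known clearings and keeps held-out stable sites steady.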